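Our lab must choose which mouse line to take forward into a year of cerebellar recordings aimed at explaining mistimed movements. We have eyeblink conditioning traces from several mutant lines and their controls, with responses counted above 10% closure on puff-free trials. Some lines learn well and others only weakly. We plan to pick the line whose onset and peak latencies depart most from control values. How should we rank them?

Counted responses mix learned blinks with small, randomly timed movements, so mean latency is displaced by the random fraction times the gap between their means. That fraction grows as learning weakens, so raw rankings could simply select your worst learner.

Plot amplitude against latency, then rank lines on onset and peak effects from `latency ~ line + amplitude + factor(session) + (1|mouse) + (1|mouse:session)`, using uncentered trial amplitudes that overlap with controls. Keep unadjusted estimates alongside, because adjustment can hide real effects. Favor a line whose shift persists among large, similarly sized blinks.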